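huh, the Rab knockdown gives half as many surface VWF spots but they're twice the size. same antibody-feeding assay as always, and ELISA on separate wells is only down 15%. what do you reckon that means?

My best bet is that nearly the same amount of VWF is leaving through fewer sites, because granules are fusing with each other or emptying at the same place. Half the spots at twice the area roughly fits your ELISA. The antibody may contribute: it traps VWF and, if the knockdown also slows release, can promote cumulative fusion even when controls look normal, probably by stalling membrane retrieval. But the granules could simply be fewer and bigger to start with, or the VWF could be spreading further, so that neighbouring spots get counted as one.

Start with the images you have and measure integrated intensity per spot. Roughly double suggests more cargo per site, while unchanged intensity over a larger area suggests spreading. Check for lobed spots that split at a higher threshold, too.

Then stimulate control and knockdown cells with and without antibody, staining surface VWF after fixation without permeabilising. A difference that survives without antibody isn't this artefact.

Also stain unstimulated cells for VWF and compare granule number, length and clustering, with a lysate ELISA so you can express release as a fraction of content. Fewer, longer granules would point to biogenesis. If they look normal, film VWF-GFP cells during stimulation, without antibody. Several granules emptying at one spot would support cumulative fusion, whereas merging beforehand would suggest compound fusion, which I'd confirm by EM.

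I wouldn't read much into the 15% unless it holds across experiments, and I'd reproduce the spot phenotype with a second siRNA or a rescue before building on it.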